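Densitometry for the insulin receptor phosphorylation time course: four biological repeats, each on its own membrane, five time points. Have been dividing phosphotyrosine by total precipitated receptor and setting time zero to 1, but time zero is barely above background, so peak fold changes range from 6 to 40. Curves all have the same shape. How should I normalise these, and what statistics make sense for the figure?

Stop using time zero as the reference. Dividing by a number barely above background lets small errors rescale the whole curve, so your 6 to 40 range is probably mostly denominator noise. The matching shapes suggest the experiments are fine.

Keep the background-subtracted ratio of phosphotyrosine to total receptor for each lane, then divide each ratio by the sum of all five on that membrane. This removes differences between blots without relying on any one band. For a friendlier axis, rescale everything by one common factor so the mean peak is 100%. Normalising each repeat to the same peak time point is also acceptable, but leaves that point with no variance, so it cannot be tested normally. Either way, check that the strongest bands are unsaturated.

Plot the four repeats as individual points with the mean and SD, spacing the time axis in real minutes, and show a representative blot of both signals. Label the axis as relative phosphorylation, since this scaling shows kinetics and removes differences in absolute amplitude.

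For statistics, log-transform the original phosphotyrosine to receptor ratios and run a repeated-measures one-way ANOVA, matched by experiment, with the Geisser-Greenhouse correction. The matching absorbs each membrane's scale factor. Follow with Dunnett's test against time zero if you need to show stimulation, or a few planned comparisons with Holm correction if the question is whether the signal declines. If baseline values are zero, negative or essentially noise, analyse only the stimulated points and describe basal phosphorylation as near the detection limit. Avoid adding an arbitrary constant to make the logs work, and skip the Wilcoxon test, which cannot reach two-sided significance with four pairs.

I wouldn't quote a fold change over basal from these blots. If you need one, rerun leftover samples with a dilution series of the peak sample to establish whether basal is measurable. The legend should state the normalisation, the test and that n is four independent experiments.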